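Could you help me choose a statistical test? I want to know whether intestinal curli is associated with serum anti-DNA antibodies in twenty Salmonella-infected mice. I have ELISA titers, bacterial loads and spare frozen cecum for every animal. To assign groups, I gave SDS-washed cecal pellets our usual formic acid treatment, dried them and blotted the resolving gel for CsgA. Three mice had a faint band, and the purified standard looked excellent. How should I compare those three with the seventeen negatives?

Your seventeen negatives come from tissue that saw acid only once, on blots without wells. Curli in cecum can survive that treatment and stay at the top of the gel, so your negative group may contain many positives. The standard cannot exclude this, since purified fibers may come apart more readily.

Reclassify all twenty before testing anything. Prepare fresh SDS-washed pellets from 50 mg of tissue. In a hood, suspend each in 500 µL of 90% formic acid, then freeze for 1 hour at −80°C and lyophilize for 24 hours on an acid-compatible system. Complete three such cycles with new acid each time. Load unboiled in SDS sample buffer, transfer the entire gel, and score both the 15–17 kDa monomer and the dimer. Samples with only well signal need more cycles before assignment.

Support for this procedure is thin, so confirm that signal moves downward across zero, one and three cycles, and include uninfected cecum. Then compare log titers between detected and undetected groups, adjusting for bacterial load, because lightly colonized mice may fall below detection.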